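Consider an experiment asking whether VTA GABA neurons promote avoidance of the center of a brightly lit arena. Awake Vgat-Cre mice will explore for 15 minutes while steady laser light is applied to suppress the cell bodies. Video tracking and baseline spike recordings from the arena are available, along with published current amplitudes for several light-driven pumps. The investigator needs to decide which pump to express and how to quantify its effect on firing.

Choose the pump by how long it suppresses these neurons in vivo, which favors eNpHR3.0 at about 10 mW of 532 or 561 nm light.

To see why, let B(t) be firing without light in a matched behavioral state, and let s(t) be the fraction removed by illumination. Observed firing is L(t) = B(t) × [1 − s(t)]. Remaining activity is therefore R(t) = 100 × L(t) / B(t).

A brief pulse measures s only near time zero. A photocurrent from another preparation does not measure s at all, because s includes the cell's and circuit's response to prolonged pumping. Behavior, however, accumulates over all 15 minutes. With eArch3.0, s can shrink within one minute, leaving roughly fourteen weakly inhibited and inviting a false negative. With eNpHR3.0, it can persist for thirty.

Averaging erases this distinction, so estimate R in seconds-wide bins for the first minute, then minute-wide bins. Require values below 100% by Bonferroni-corrected one-sample tests, with comparable early and late depth. Evidence is slight and differs across labs, so measure this curve in your own pilot.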